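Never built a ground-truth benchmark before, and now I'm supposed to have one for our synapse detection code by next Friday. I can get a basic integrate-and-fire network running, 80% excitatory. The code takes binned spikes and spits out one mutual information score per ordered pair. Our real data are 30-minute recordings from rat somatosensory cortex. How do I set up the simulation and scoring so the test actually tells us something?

Make the simulation resemble your recordings, and check whether your code beats a simple baseline.

1. Simulate 1,000 cells with about 10% connectivity, lognormal excitatory weights (mostly 0.1 to 1 mV, with a few larger) and delays of 1 to 4 ms. Save the weights and delays.
2. Tune inhibition and independent background noise until firing is irregular and the rates match your data.
3. Run for 30 minutes after settling, then sample as many cells as you really record, leaving the rest as hidden inputs.
4. Use 1 ms bins with lags of 1 to 5 ms, plus your current settings. Check that the code applies a lag, because zero-lag mutual information can't give direction.
5. Report precision-recall curves, with connection density as chance, since ROC curves flatter sparse problems. Break recall down by weight and sign, and classify false hits as anticorrelated, reversed, shared-input or two-step.
6. Mutual information also rewards a spike predicting silence, so unconnected, anticorrelated pairs can rank highly, even among excitatory cells. Score excitatory recovery with and without pairs whose correlation is negative at their correlogram's peak lag. Dropping them may help little if few rank highly.
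7. Compare against a jitter-corrected cross-correlogram and a ranking by firing rate product.
8. Add a condition with shared slow drive resembling up and down states, and a control with that drive but no synapses, where every hit is false.

Choose thresholds on one network and score on three to five fresh seeds. Start with two cells and one strong synapse, which catches a transposed matrix in minutes. Missing most weak synapses is normal.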